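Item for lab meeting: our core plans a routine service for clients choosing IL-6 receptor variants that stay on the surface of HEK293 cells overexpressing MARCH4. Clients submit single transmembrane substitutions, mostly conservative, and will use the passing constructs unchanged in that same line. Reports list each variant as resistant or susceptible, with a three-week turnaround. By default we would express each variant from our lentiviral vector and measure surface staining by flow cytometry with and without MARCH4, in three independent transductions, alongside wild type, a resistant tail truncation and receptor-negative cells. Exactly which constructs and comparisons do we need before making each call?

Let's start with what the call has to predict. Clients need a construct that stays on the surface of these HEK293 cells when MARCH4 is overexpressed, and they will use it unchanged. Surface staining in that line measures exactly that property, so we need to ask what could make the measurement misleading.

A substitution could alter antibody binding, but we stain the ectodomain and the changes lie in the membrane. Comparing each variant with itself, with and without MARCH4, also cancels a fixed difference in staining. A variant could look resistant because it barely reaches the surface in the first place. That should be uncommon with mostly conservative substitutions, and we would see it by comparing its baseline with wild type and receptor-negative cells.

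Weak MARCH4 activity, or enough receptor to swamp the ligase, could make everything look resistant. Wild type would then fail to drop, exposing the problem, while three independent transductions show whether a call depends on one unusual infection. Conversely, if MARCH4 expression depressed surface staining nonspecifically, we would see the resistant truncation fall too.

We could also wonder whether a variant truly escapes recognition or persists through altered recycling or shedding. Separating those would matter for a claim about the binding interface, but each gives these clients the surface receptor they asked for. Additional substitutions, ubiquitination assays or a second cell line would not change their choice.

So we need each variant, wild type and the tail truncation, each with and without MARCH4 in three transductions, plus receptor-negative cells for background. We calculate the fraction of background-subtracted staining retained, calling well-expressed variants resistant when retention is comparable to the truncation and susceptible when it falls reproducibly below that. The default design leaves little risk of a misleading call for this use, and we can run it as planned.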